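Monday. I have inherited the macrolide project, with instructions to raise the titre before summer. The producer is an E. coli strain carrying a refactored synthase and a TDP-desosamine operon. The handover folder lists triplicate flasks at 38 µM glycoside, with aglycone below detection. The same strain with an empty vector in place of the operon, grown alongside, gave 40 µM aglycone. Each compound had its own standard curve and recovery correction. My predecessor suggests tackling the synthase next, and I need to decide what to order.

Before ordering, I want to know whether adding the sugar genes cost any output. The missing aglycone peak cannot tell me that. Sometimes a sugar pathway drags total polyketide production far down while conversion stays complete, and then removing the host's competing TDP-sugar pathways deserves to come first.

The empty-vector flasks answer the question. Glycoside plus remaining aglycone, divided by aglycone from the control, is (38 + 0)/40 = 0.95. These are molar values from matched cultures, with calibration and recovery already handled. Essentially everything the synthase can make is reaching the glycoside. There is no hidden loss to recover, so I will follow my predecessor's suggestion.

First, I will freeze stocks of the producer and use it as the parent in every initial comparison, keeping the medium, induction and harvest time fixed.

Second, I will order an editing thioesterase at a few expression strengths, since its level needs tuning.

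Third, I will restore the native docking domains in a separate construct, so that I can see what each change contributes. I expect something under twofold from either, and the actual size will depend on this synthase.

Fourth, I will check that both standard curves extend to a few times the current titre, and dilute any sample that exceeds them.

Fifth, I will grow each variant beside its parent in biological triplicate and choose on absolute glycoside concentration. I will then combine the helpful changes and test that strain in the same way.

Finally, I will put the best synthase into the empty-vector background and repeat the division, because a faster synthase might outrun a sugar supply that is adequate today. If the ratio drops well below one or aglycone starts accumulating, I will revisit sugar metabolism. Today's order is for synthase parts only.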